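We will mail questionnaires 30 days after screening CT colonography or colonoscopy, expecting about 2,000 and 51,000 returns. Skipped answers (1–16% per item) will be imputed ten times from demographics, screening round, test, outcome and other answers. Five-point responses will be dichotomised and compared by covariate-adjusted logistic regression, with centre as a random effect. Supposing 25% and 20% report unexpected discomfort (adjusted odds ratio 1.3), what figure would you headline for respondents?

The imputation model includes the type of test, which matters because filling in up to 16% of an item could otherwise blur the comparison. A model that ignored the test would pull the groups towards each other. This one carries forward the relationship seen among people who answered, helped by each person's other responses, and has no built-in tendency to create a difference.

Could people who skipped the question differ enough from their imputed answers to matter? At 1% missing, they could barely move the result. At 16%, a ten-point error in the imputed discomfort rate would move a group's total by only 1.6 points, and an error shared by both groups would largely cancel. Erasing a five-point gap would require the errors to differ between tests by roughly 30 points, even after allowing for demographics, outcome and other answers. That is implausible for people completing the same questionnaire at the same interval. Ten imputations, properly pooled, are adequate here, and the estimate can stand.

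I would headline the absolute figures: "Among respondents, 25% found CT colonography more uncomfortable than expected, compared with 20% for colonoscopy." That is one in four against one in five, or about five more people per hundred. Sampling uncertainty comes mostly from the smaller CT group and gives a rough 95% interval of three to seven points for the difference, somewhat wider once clustering by centre is included.

The adjusted odds ratio of 1.3 belongs in the next sentence, with its confidence interval. It is close to the crude value of 1.33, so adjustment changes little. Avoid translating it as "30% more likely", because odds ratios exceed risk ratios for an increase in an outcome this common. The ratio of the two proportions is 1.25.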